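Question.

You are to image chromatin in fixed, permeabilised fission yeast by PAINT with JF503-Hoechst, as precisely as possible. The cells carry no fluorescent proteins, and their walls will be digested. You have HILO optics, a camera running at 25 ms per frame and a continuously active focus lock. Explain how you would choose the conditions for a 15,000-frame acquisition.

Model answer. Losing focus during a long recording is the familiar concern, but the lock deals with that.

The open choice is the medium, on which a binding-based method seems to place no requirements. Yet what surrounds a fluorophore can change its brightness whether or not it controls the blinking, probably by altering the local environment. Choosing the simplest liquid can therefore sacrifice precision unnoticed.

Here the tempting choice is PBS, which might leave the chromatin more blurred than necessary. Yeast could behave differently from bacteria, so this needs testing.

In fixed E. coli, the probe gives more photons in 100 mM Tris, 100 mM MEA (cysteamine) and 10 mM NaCl than in PBS, and precision improves from around 18 to 12 nm. Binding times there are similar, so anticipated thiol blinking is no ground for excluding MEA. Prepare that full recipe fresh, adjusting to pH 8.0 at the end. Start with 400 pM probe, and image the same nuclei in each buffer at identical settings, with at least three intervening washes. Before merging localisations, compare photons per frame and nearest-neighbour precision. Adopt the recipe if both improve while event durations hold and the localisation rate stays steady.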